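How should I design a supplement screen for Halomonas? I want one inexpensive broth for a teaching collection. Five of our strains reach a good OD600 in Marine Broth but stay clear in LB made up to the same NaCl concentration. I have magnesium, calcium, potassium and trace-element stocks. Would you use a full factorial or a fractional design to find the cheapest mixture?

You may need no supplements. Before designing either screen, bring plain LB to 80 g NaCl per litre in total and try the whole collection, using 20 g/L for any that struggle.

The salt level that suffices in Marine Broth is often too low in LB, so clear wells don't prove an ingredient is missing. Extra NaCl alone fixes roughly three quarters of such cases, though the mechanism is unknown. Check that growth survives a second transfer, and save the factorial for strains that refuse both recipes.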